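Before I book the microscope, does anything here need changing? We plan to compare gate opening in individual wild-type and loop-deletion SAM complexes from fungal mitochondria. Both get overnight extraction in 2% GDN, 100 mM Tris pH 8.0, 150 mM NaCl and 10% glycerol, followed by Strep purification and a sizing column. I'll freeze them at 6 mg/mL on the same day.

Your comparison assumes that each particle's shape remains its own after the membrane is dissolved. Yet solubilized molecules can dock onto each other, and a shared interface may impose one shape on proteins that would otherwise differ. Treating both samples identically doesn't cancel that.

In buffers like yours, SAM couples through exposed barrel strands, with one partner flipped and the gates open. Wild type and mutant could both look open, and you'd wrongly decide that the loop does nothing. Sorting out the pairs afterwards would shrink both datasets.

Hold the booking until you've prepared both with 200 mM arginine, present before the detergent and maintained through the Strep washes and elution. Verify pH 8.0 after adding it. The sizing column can then run without it. This tips SAM toward single copies, probably by making incidental protein contacts weaker, though the size of the benefit needs measuring, especially for your mutant.

Run four lanes on blue-native PAGE: each construct prepared with and without arginine, sampled after concentration to 6 mg/mL. Book when both treated samples are mostly single complexes and SDS-PAGE shows their full set of subunits.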